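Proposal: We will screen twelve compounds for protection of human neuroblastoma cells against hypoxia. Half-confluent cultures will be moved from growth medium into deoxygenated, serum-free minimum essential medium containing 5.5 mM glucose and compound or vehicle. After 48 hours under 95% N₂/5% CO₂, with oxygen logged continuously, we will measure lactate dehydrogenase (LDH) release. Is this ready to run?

Review: A leaking chamber is the usual fear, but your oxygen log would expose one. My concern is that the medium change alters how hard the cells work just as you restrict their energy supply. A shortage does harm when spending outruns supply, so idle cells can survive one that kills busy cells.

Serum drives protein synthesis, a large ATP expense. Without it, your cells may get by on glycolysis, leaving the vehicle wells healthy and all twelve compounds with nothing to prevent. That is probably why serum removal can abolish most hypoxic injury in neuroblastoma cells that still have glucose.

Please keep 10% fetal calf serum in the exposure medium, equilibrate it under your gas for about 15 hours, and subtract cell-free blanks for the serum's own LDH. Include 5 µg/mL cycloheximide, which should protect by blocking translation. The serum effect is known from one line, and results elsewhere are mixed, so first pilot hypoxia and normoxia, with and without serum, at 24, 48 and 72 hours. Screen under conditions that give clear but incomplete injury.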